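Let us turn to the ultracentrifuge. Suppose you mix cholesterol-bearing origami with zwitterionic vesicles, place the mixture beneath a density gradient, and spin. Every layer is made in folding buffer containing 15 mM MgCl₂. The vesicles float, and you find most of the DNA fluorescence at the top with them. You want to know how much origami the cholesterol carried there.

You cannot tell yet, because magnesium also fastens DNA to headgroups. Adding NaCl to the sample is unreliable, since the vesicles leave it behind as they rise.

Exchange the origami into magnesium-free HEPES with 500 mM NaCl to support folding. Make the vesicles and every gradient layer in that buffer, then measure the floating fraction again. In electrophoresis, the same rule covers the chilled gel and its running buffer.

Findings differ among laboratories, and the support comes from gels, so verify that your structures survive and anchor-free origami stays at the bottom.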